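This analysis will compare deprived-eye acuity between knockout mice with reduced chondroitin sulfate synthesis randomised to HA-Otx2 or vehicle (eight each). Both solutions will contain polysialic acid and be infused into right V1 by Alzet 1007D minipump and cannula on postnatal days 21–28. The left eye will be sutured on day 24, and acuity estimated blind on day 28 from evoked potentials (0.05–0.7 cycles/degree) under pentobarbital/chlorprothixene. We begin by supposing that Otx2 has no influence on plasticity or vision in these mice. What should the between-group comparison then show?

Deprived-eye acuity should be about the same in the HA-Otx2 and vehicle groups, with an estimated difference near zero, apart from sampling variation. Evoked potential amplitudes should decline with spatial frequency along overlapping curves and reach the noise level at similar values.

A cannula and a week of infusion could injure V1 or alter its plasticity, and so shift measured acuity. To create a difference between groups, however, that effect would have to fall more heavily on one of them. Both receive the same surgery, pump, flow rate and polysialic acid for the same seven days, so any such shift is shared. Differences in individual cannula placement add scatter, but randomisation gives them no consistent direction. Genotype, the four days of deprivation and anaesthesia are also common to both groups, and blind estimation keeps expectations from influencing the thresholds. The only systematic difference is the Otx2 protein, which we have supposed has no effect.

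This prediction holds however much plasticity the knockouts retain. If closing the left eye lowers its acuity, it should do so equally in both groups, and if the knockouts resist deprivation, both groups should retain similar acuity.

We will report the difference in mean acuity with its 95% confidence interval, treating each mouse as one observation, and expect that interval to include zero. Clearly lower acuity with HA-Otx2 would count against our starting supposition and be attributed to the infused protein.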